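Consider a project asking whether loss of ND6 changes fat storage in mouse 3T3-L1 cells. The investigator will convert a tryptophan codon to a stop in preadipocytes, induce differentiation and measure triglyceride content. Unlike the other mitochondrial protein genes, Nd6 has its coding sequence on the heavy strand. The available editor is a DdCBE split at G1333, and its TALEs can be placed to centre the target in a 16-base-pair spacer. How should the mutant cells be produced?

The design begins with the strand that carries the cytosine. A tryptophan codon becomes a stop through editing of the noncoding strand, which for Nd6 is the light strand. G1333-C should therefore go on the heavy-strand TALE, with G1333-N on its partner. In 3T3 cells, a central cytosine edits better when the C-terminal half is bound opposite it, and an arbitrary assignment can make a useful site appear poor. The preference may come from the direction in which the reunited enzyme faces the helix, or from limits that the linkers place on each half's reach.

Expression determines whether the resulting phenotype can be trusted. Two strongly expressing plasmids raise editing across the mitochondrial genome to several times background, and sometimes about fifteen times. Such mutations could alter fat storage themselves, yet they escape a sequence read confined to Nd6.

Since the L1 subline could respond somewhat differently, both choices are confirmed in the preadipocytes. The investigator first transfects the two orientations, sequences the target a week later and keeps the more efficient. That pair is rebuilt with T2A joining the monomers, with and without a 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. Either modification alone brings transient off-target editing close to background, and the two together reach it. Target editing falls by a factor of two to three.

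Standard, modified and untreated cultures are then compared by sequencing the entire mitochondrial genome. A modified editor is accepted when both its mean off-target editing and its worst individual site are lower than the standard editor's.

A knockout needs a high mutant load, so the linked editor is expressed stably for at least four weeks before differentiation. T2A alone approaches homoplasmy but sometimes leaves stray editing elevated. With the ribozyme, stray editing stays minimal and target editing usually exceeds 80%. The investigator should therefore resequence both lines and differentiate the more completely edited of those whose remaining sites match untreated cells.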